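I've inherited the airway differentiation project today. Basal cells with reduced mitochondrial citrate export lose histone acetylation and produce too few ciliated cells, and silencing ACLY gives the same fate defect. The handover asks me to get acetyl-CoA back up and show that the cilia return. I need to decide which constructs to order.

What stands out is that both knockdowns interrupt the citrate route, so neither tells me that acetate can substitute. ACSS2 would raise total acetyl-CoA, but with acetate it tends to worsen ciliation in export-deficient basal cells, possibly because it feeds a different pool. I'll order SLC13A5, the citrate importer these cells barely express, and test it with and without citrate, checking that intracellular levels climb. I expect partial rescue, judged by early FOXJ1 chromatin and ciliated area at three weeks. ACSS2 gets its own experiment, asking whether the source matters.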